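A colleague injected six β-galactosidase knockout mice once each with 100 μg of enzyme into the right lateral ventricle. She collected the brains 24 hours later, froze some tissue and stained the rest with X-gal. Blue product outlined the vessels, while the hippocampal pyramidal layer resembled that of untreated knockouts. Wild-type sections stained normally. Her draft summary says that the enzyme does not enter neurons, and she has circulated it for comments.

Repeat the experiment at the same dose with collection at 48 hours or later, and hold the conclusion until then. After one ventricular injection, mainly perivascular staining is expected during the first day even when neurons will later become positive. Fast fluid turnover, rapid uptake in culture and early spread through the brain all make 24 hours seem sufficient, but none measures accumulation in neurons.

1. Collect the main group at 48 hours, the earliest interval known to reveal hippocampal neurons.

2. If animals allow, add a group at 72 to 96 hours. This is an extrapolation to cover slower arrival. Further first-day animals are useful only for studying route or onset.

3. Check what the delay costs. Internalized activity falls as 2^(−t/H), where t is elapsed time and H is the intracellular half-life. The fibroblast value of about nine days implies losing roughly a seventh in two days and a quarter in four. The neuronal value may differ, but waiting is unlikely to erase the signal.

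4. Give vessels and neuronal layers, including CA3, separate scores. Stain wild-type sections alongside to show the neuronal pattern, and untreated knockouts to define background.

5. If staining is still confined to vessels, try a later collection before raising the dose or declaring that uptake failed.

6. Blot spare tissue next to the injected precursor. Lysosomal cleavage shortens the enzyme by about 20 kDa, so a predominantly smaller band supports lysosomal delivery. It cannot show which cells contain the enzyme, so the sections remain essential.

The evidence for this schedule is qualitative and limited to one enzyme, dose and region. The peak and duration of staining are unknown, as is the reason for the lag, and a more sensitive assay might detect uptake earlier. For now, the summary should say that activity was perivascular at 24 hours and that neuronal delivery remains undetermined.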